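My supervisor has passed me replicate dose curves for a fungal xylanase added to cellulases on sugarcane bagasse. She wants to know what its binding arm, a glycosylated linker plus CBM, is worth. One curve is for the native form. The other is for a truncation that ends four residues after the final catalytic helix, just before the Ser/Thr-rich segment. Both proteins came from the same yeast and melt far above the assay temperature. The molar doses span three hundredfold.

The first thing I care about is where the short protein stops. Had it kept the glycosylated linker, some of its poor performance might come from that loose segment, making the arm look too valuable. That happens with some enzymes and apparently not others, and the way to check is to compare truncations with and without the segment.

This one stops before the linker begins, so there is no leftover segment to blame. It also has a margin after the helix, and the melting data give me no concern about stability. These two proteins answer her question, and I can go straight to the analysis.

I will choose several glucose yields that both curves reach before flattening, all at the same incubation time. At each, I will interpolate the two molar doses and divide the truncation's by the native enzyme's. The replicates will supply the uncertainty. I will describe the result as the net benefit of the CBM together with its linker, on bagasse at the solids loading used.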